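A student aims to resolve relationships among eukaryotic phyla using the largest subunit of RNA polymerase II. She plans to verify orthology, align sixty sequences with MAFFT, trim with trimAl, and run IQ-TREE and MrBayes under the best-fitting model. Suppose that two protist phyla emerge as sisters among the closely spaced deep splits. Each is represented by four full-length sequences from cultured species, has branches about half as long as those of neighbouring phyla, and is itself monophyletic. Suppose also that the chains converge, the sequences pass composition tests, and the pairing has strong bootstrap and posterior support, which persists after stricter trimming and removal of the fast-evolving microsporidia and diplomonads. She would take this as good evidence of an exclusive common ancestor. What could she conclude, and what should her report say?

Bootstrap and posterior values measure how consistently one alignment favours a split under the chosen model. They respond to any consistent pattern in that alignment, whether or not it comes from the branching order of the organisms. The issue is whether two phyla that are not sisters could produce the same result.

Several explanations are unlikely here. Full-length sequences from cultured species, forming two monophyletic groups, argue against contamination and missing data. Convergence makes inadequate chain sampling unlikely, stricter trimming weakens the case for misalignment, and the composition tests give some reassurance against shared amino acid bias. Direct long-branch attraction between the pair is implausible because both have short branches.

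Those short branches carry their own risk, however. Slowly evolving lineages retain ancestral residues that their neighbours have lost. If the model underestimates repeated substitutions, faster lineages can be drawn together, leaving the slow pair grouped by default. Removing microsporidia and diplomonads does not settle this, since the neighbouring phyla still have branches about twice as long. Agreement between IQ-TREE and MrBayes adds little, because both use the same data and similar assumptions.

More fundamentally, every check reuses one gene. Closely spaced splits leave little time for informative substitutions to accumulate, and they make it easier for ancestral variants to sort in an order different from that of the species. Ancient transfer or duplication followed by differential loss could also escape orthology checks, although these are less likely for a core polymerase subunit. A correctly inferred gene tree could therefore pass every test and still misrepresent the phyla.

She can be fairly confident that this gene favours the pairing under the models used, but there is a substantial risk that it does not reflect an exclusive common ancestor. Her report should present it as a single-gene hypothesis, noting the unequal rates and closely spaced splits. Any stronger claim should await agreement among many independent genes analysed with site-heterogeneous models.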